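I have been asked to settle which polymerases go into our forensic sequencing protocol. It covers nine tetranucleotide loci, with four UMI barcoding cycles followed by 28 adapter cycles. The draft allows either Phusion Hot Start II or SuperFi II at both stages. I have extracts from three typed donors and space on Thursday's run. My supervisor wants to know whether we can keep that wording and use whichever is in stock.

On paper they look equivalent, since each has proofreading and a DNA-binding domain. But neither feature tells me how often a strand slips in a repeat. I should be prepared for about twice the stutter with SuperFi II in the barcoding reaction.

Which stage do I test first? The longer PCR is tempting, but the barcoding enzyme can move even raw stutter further. An early slip can also take over a UMI family, so consensus will lower both rates while leaving their ratio about the same.

I will therefore split each donor's extract between the two barcoding enzymes and finish every library with one adapter enzyme. After checking the share of reads assigned to STRs, I will divide n−1, n+1 and other errors separately by each locus's assigned reads. Then I will repeat that on consensus reads from families of at least three.

The expected gap rests on little evidence, so Thursday's data get the last word. The protocol should name one barcoding enzyme, provisionally Phusion, and require fresh stutter thresholds whenever the enzyme or lot changes.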